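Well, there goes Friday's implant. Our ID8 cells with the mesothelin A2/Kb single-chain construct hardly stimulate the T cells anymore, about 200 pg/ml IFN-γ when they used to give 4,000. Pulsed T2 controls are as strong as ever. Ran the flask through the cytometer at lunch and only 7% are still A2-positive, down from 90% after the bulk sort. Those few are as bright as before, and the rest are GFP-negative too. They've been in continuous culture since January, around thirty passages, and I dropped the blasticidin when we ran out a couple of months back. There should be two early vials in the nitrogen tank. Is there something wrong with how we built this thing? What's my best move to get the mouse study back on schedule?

Your construct looks fine, since the remaining positives are as bright as ever. Most likely, the negatives left after sorting outgrew them without blasticidin. Silencing could also remove both A2 and GFP, but the immediate fix is the same. Restart from frozen stock and plan on a two to three week delay.

1. Order blasticidin today and thaw one vial, keeping the other in reserve. Resume your original dose after 24 to 48 hours of recovery, with parental ID8 alongside to confirm that it kills.
2. Check A2, GFP and mycoplasma. If the cells are below about 90% double-positive, re-sort.
3. Repeat the IFN-γ assay, looking for something near 4,000 pg/ml, and freeze at least ten vials as you expand.
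4. Implant within about five passages, staining the day before, and shift your T-cell preparation to match.
5. As insurance, sort the bright 7% now and put them under selection. Use them only if both vials fail, since thirty passages may have changed their growth in mice.

There is no selection in the animal and ID8 studies run long, so keep a flask off drug to track loss and stain tumors at harvest. If a clean re-sort still drifts, suspect silencing and pool a few stable clones, or move to an EF1α promoter if yours is viral.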